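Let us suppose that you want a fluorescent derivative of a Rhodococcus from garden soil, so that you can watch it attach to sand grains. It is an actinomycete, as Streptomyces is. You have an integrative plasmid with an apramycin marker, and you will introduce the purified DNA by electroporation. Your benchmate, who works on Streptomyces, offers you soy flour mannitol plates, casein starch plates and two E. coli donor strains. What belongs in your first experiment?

Ask how the DNA gets into the cell. If you were mating a new actinomycete with E. coli, you would accept the whole offer and try each donor on each agar. In Streptomyces sp. MC1, matings that deliver plasmid pSC001 produce clones on casein starch and none on soy flour mannitol, so a single agar can make a usable strain look hopeless.

But your DNA comes from a tube and enters during an electric pulse. You have no donor to choose, and there is no plate on which two organisms must mate. You therefore do an ordinary electroporation, and I will take you through it.

First, grow the cells to exponential phase and chill them. Second, wash them several times in ice-cold 10 percent glycerol and concentrate them into a dense suspension. You are removing salts, which would cause arcing, so keep the DNA low in salt as well.

Third, mix an aliquot with plasmid in a cold cuvette and pulse it at your laboratory's Rhodococcus settings. As always, treat another aliquot identically without DNA, which tells you about spontaneous resistance.

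Fourth, add broth immediately and let the cells recover for a few hours at about 30 °C. They need to repair their envelopes and make the resistance protein before they meet the drug.

Fifth, spread them on their normal growth agar with apramycin and incubate for several days. Finally, streak colonies to purity, confirm integration by PCR across the two junctions between plasmid and chromosome, and look at the fluorescence.

So thank your benchmate, leave the donors in the freezer, and put your cuvettes on ice.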